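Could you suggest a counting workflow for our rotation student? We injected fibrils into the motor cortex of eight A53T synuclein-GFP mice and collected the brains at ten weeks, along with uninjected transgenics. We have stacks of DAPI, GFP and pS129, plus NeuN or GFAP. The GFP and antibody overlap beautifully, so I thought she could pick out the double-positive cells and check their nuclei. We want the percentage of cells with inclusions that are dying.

A quick double-positive count would probably understate death, because the occasional inclusion without pS129 often sits in a pyknotic cell. Have her switch that channel off, set thresholds on your uninjected brains, and mark every bright, compact or flame-shaped GFP body. Their host cells form the denominator. Only afterwards should she record pyknosis and pS129. The size of the bias is uncertain, so compare positives with negatives.

Give each mouse separate NeuN and GFAP percentages too. By ten weeks, most hosts may be astrocytes, which far outlive affected neurons and dilute the pooled figure.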